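Can a neuron look active when it has nearly stopped firing? I've been reading that fly memory neurons can, after days of making the sodium channel NaChBac. Their axons still give normal calcium signals, probably driven by slow voltage swings. A downstream signal needn't come from its usual source.

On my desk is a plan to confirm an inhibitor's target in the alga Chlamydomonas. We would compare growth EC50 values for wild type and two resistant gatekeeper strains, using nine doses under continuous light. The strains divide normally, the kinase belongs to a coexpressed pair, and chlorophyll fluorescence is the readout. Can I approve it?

This also watches something far downstream of the alteration, where another input could disguise a deficit. For spikes, read target activity, and for calcium, growth. A gatekeeper mutant with half its activity can grow normally, seemingly carried by another kinase. Should our drug hit the pair's other member too, resistance could fade or flip, and we'd reject the target unfairly. In algae, that's a possibility to test.

I'll ask for two additions before approving. One is a drug-free comparison of substrate phosphorylation by equal amounts of each enzyme. The other is three more curves per strain: a selective inhibitor of the partner, a partner-sparing target inhibitor that the mutant resists, and an unrelated drug. If the partner is carrying the mutants, only its inhibitor, of these three, should hit them harder than wild type.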